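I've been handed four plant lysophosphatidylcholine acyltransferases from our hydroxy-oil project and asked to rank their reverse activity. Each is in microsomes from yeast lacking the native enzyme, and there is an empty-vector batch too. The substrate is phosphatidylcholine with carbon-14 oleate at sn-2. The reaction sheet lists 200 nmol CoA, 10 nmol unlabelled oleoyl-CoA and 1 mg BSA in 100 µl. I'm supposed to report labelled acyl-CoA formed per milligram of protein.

My first question is whether the product will last long enough to be counted. With ricinoleate it wouldn't. Yeast thioesterases break down ricinoleoyl-CoA roughly five times faster than oleoyl-CoA, and BSA gives it almost no cover. For that substrate I'd need to add in the free acid from the chloroform phase and use a CoA scavenger to distinguish transfer from phospholipase action.

But my label is in oleate, whatever the wider project is about. The product is oleoyl-CoA, which this much BSA protects. The ordinary acyl-CoA measurement will do, and I'll follow the sheet.

I'll incubate equal amounts of microsomal protein for an hour at 30 °C, then extract with acetic acid and chloroform/methanol. I must keep the denatured BSA with the aqueous phase, since it holds most of the product. After three chloroform washes, I'll saponify, acidify, extract and count the oleate. Then I'll subtract the empty-vector counts, divide by specific radioactivity and protein mass, and rank the four preparations on those values.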